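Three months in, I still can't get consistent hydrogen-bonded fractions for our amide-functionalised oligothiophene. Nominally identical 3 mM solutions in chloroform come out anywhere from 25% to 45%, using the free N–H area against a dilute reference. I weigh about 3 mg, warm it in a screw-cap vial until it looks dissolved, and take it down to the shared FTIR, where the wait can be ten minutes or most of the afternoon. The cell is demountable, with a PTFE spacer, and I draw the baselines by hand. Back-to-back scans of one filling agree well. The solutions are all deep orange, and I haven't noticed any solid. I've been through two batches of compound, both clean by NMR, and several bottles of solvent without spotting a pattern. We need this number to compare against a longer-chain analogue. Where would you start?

I'd start with the variable wait. Your solutions may still be assembling after warming, and small aggregates would be invisible in a deep orange liquid. Repeatable scans largely clear the spectrometer, but say little about preparation or filling.

Make one stock from at least 10 mg, split it into sealed vials, and keep half dark and half in room light. Measure fresh fillings at about 10 minutes, one hour, four hours and the next day, finishing with three fillings from one vial. That helps separate these causes:

1. Drift in both sets suggests slow assembly or incomplete dissolution. Standardise the heating, say ten minutes at 50 °C, and measure on the plateau at a fixed temperature. Reheating should reset slow assembly, while absorbance lost on PTFE filtration suggests suspended material.
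2. Drift mainly in the light suggests photochemistry. Chloroform can generate acid and promote oligothiophene oxidation, so look for new red or near-IR absorption. If it appears, treat that sample's bonded fraction as an upper bound, since oxidation might weaken the free N–H band without adding hydrogen bonds. Use amber vials and fresh solvent. Stick to amylene-stabilised chloroform, since ethanol stabiliser competes for hydrogen bonds and would greatly outnumber your amides.
3. Scatter between fillings points to path length or evaporation. PTFE spacers compress, and a 10% path error moves a true 35% by about 6.5 points. Measure the path from empty-cell fringes or normalise to a weak solvent band, and borrow a sealed cell if possible.
4. If one stock behaves but separate preparations disagree, suspect weighing or solvent loss. Weigh more and make up to volume after cooling.

Meanwhile, reprocess your old spectra with fixed baseline anchors and integration limits, and plot the results against waiting time if the timestamps allow. Check that your reference's area per mole stays constant on further dilution.

If chloroform remains troublesome, try dichloromethane for both compounds. Either way, compare three independent preparations of each, and establish the analogue's plateau separately, because it may equilibrate at a different rate.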